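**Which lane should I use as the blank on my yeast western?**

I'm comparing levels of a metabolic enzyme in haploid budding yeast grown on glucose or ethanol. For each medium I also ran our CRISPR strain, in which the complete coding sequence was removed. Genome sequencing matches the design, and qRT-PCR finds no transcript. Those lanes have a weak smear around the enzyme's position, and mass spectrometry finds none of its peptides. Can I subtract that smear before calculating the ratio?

Yes, go ahead. Weak signal deserves suspicion when an edit only removes the start codon or shifts the frame just behind it. The surviving RNA can then yield protein, probably from a later in-frame ATG, even past many out-of-frame ones and with no peptides identified. Limited evidence puts that at up to roughly a tenth of normal, and checking it requires an independent null without the transcript.

Your strain already meets that standard. Its entire coding sequence is verifiably gone and so is the RNA, which makes the smear background.

Use an exposure within the linear range, measure the same-sized box at the enzyme's position in each lane, and normalize to total protein loaded. Subtract the deletion value from the wild-type value for the matching medium. Your ratio is (wild type on ethanol − deletion on ethanol)/(wild type on glucose − deletion on glucose). Repeat with independent cultures and report the variation. You don't need another control strain.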